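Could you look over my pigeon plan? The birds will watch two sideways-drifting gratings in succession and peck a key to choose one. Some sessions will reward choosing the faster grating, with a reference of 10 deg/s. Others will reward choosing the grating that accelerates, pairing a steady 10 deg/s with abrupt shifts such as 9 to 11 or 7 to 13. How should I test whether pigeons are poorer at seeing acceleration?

Express both tasks as a departure from 10 deg/s. A shift from 7 to 13 spans 6, yet never differs from the steady grating by more than 3. With equal, independent Gaussian noise on each speed estimate, using the span gives an equally sensitive observer 1.41 to 2 times the ordinary threshold. Expect that inflation in pigeons too, and check by reporting both scales.

For each bird, fit accuracy against final speed minus 10 for acceleration sessions, and test speed minus 10 for the others. Read both at 75% correct and estimate the acceleration-to-discrimination ratio with a confidence interval. A ratio reliably above 1 shows a cost beyond scoring.

A ratio near 1 could come from birds comparing initial or final speeds, or from birds using the shift clumsily. To separate these, add sessions in which base speed varies widely between the two gratings. If accuracy collapses, favour the speed-comparison account and report no sign of a deficit. If it survives, favour use of the shift, and do not read the matching thresholds as equal sensitivity.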